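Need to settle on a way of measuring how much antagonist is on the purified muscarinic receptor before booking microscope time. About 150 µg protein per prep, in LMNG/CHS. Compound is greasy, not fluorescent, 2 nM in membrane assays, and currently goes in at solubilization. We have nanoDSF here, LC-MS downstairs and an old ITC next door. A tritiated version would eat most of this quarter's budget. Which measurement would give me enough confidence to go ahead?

I'd use LC-MS to measure the antagonist-to-receptor ratio in your final sample, with nanoDSF as a cross-check. Skip the tritium, and the ITC too, which could consume a whole prep and needs ligand-free receptor.

Adding compound only at solubilization can leave the site empty even at 2 nM, because binding in membranes may not hold through purification in detergent. Dose the purified receptor too, starting at 100 µM, solubility permitting, for two hours on ice. Some receptors keep their ligand throughout, so check yours with and without this dose.

Take 10 to 20 µg of each through SEC or rapid desalting in cold, ligand-free LMNG/CHS buffer. Extract triplicate aliquots with three to four volumes of acetonitrile containing an internal standard, such as a related antagonist, then spin and quantify against standards prepared in the same buffer. One microgram of a 50 kDa receptor is 20 pmol, ample for most instruments. Warn the facility about the detergent, use low-binding tubes, and correct your A280 for any compound absorbance.

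The essential control is for micelle carryover, because a greasy compound can travel with detergent. Process a parallel portion with a large excess of competitor, such as 100 µM atropine, present from solubilization onwards and raised to keep that excess during the late dose. The difference estimates specific binding. An unrelated membrane protein treated identically is a better blank if your compound dissociates very slowly.

I'd book at about 0.8 or more specifically bound ligand per receptor, allowing for roughly 20% uncertainty. A lower figure despite the late dose could reflect dissociation during cleanup or inactive receptor. For the grid prep, keep 1 to 10 µM in all purification buffers, supply and solubility permitting, and top up to at least a two- to threefold molar excess before freezing, with DMSO at or below 1%.

For nanoDSF, use about 0.2 mg/mL and compare receptor as purified, receptor with extra antagonist, and a small apo batch. A shift of several degrees over apo supports binding, although it doesn't give occupancy. If the compound ionizes poorly, that shift plus ligand maintained throughout is enough to justify a screening session. Competition against commercial tritiated NMS is another affordable way to check that affinity survives in detergent, if you have access to a counter.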